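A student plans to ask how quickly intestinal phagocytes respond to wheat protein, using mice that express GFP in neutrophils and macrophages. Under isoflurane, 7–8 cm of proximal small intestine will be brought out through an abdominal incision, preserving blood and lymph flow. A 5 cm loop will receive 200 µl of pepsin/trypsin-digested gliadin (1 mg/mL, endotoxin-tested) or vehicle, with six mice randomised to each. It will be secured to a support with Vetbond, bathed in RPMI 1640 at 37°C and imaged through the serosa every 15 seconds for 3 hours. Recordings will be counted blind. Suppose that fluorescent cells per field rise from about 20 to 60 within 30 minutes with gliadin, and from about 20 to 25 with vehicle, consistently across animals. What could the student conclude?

Your count responds to any GFP-bright cell in the imaged volume, so consider what else could add 40 per field. Exteriorising, distending and gluing the gut can recruit neutrophils, and surgery alone could plausibly produce a rise. However, the vehicle mice get the same handling and gain only five cells. If the digest did nothing, both groups should end near 25. Handling would have to be consistently much harsher in the gliadin group, which is unlikely with randomisation, although it may prime the tissue.

Could cells merely become easier to see? Tissue drift could bring resident macrophages into focus, but it should not triple counts in just one group. Luminal digest is also unlikely to resemble bright, crawling cells, and the 15-second frames will let you watch them arrive.

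The student could conclude that the digest causes rapid local accumulation of phagocytes in this preparation, about threefold within 30 minutes and roughly 35 cells per field beyond vehicle. That speed suggests neutrophils, although the reporter alone cannot identify them. Whether the effect is unique to gliadin, or reflects direct attraction rather than signals from the tissue, is a question for follow-up work.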